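**Choosing the strength of an induction**

A biomaterials chemist might assume that longer water-attracting chains make a better implant coating. In fact, a thick layer on a hydrogel can worsen scarring, probably by roughening it, whereas a very short, smooth one can prevent it.

Porous polymer particles behave comparably. Dispersing more oil phase in water enlarges their pores only up to a point, after which the pores become fine again, possibly because the pore-forming material escapes during slower hardening. Each process has an optimum that can be passed.

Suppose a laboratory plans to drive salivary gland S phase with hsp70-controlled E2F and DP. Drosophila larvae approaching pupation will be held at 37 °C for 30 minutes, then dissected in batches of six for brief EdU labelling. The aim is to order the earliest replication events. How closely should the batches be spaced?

The schedule rests on a forceful setting that nobody has compared with a milder one. Temperature corresponds to chain length or oil volume, and synchrony is the product. If entry is scattered, successive batches will overlap in stage however closely they are spaced.

With hsp70-CycE, 37 °C delays and scatters entry, probably through uneven recovery from a transcription block. There the remedy is 30 minutes at 35 °C in larvae about to pupate, with dissection at 70–90 minutes. Other transgenes are untested. First compare both temperatures with unshocked larvae, sampling every ten minutes from 60 until labelling levels off, and build the schedule around the sharper onset.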